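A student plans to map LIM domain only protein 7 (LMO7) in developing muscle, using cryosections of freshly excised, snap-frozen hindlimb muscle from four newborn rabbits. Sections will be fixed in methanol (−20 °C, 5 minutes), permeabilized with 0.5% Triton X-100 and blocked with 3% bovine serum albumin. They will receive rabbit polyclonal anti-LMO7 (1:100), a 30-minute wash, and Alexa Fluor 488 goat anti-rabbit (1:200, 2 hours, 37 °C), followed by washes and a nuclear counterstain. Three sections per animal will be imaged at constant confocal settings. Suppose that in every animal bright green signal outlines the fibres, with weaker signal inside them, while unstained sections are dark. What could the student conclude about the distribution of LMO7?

I start with what the green dye actually reports, which is rabbit IgG. The primary is rabbit IgG, but the tissue is rabbit too. Would a newborn have much of its own? Rabbits receive maternal IgG before birth through the yolk sac, so they are born with substantial amounts in their blood and interstitial fluid. In muscle, that fluid surrounds every fibre, exactly where the bright outlines appear.

Roughly, I would expect a few milligrams of IgG per millilitre of plasma and around one per millilitre between fibres. A primary at 1:100 is perhaps 2 to 10 micrograms per millilitre. These concentrations do not translate directly into bound signal, but the tissue starts with something like a hundredfold excess, so retaining even a few percent could matter. The muscle was not perfused, and methanol precipitates proteins in place. Triton and washing will not reliably remove that IgG, and albumin will not mask it. Two hours at 37 °C gives the secondary ample time to bind.

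Could the secondary simply be sticking to fixed tissue? After blocking and washing, I would expect that to give a modest haze, much weaker than its specific binding to endogenous IgG. The dark unstained sections exclude only autofluorescence, and agreement among four animals is expected because all four carry maternal antibody.

I conclude that the student cannot yet say where LMO7 is. The outlines probably reflect endogenous IgG in large part, and neither real peripheral LMO7 nor the weaker internal signal can be assigned from these images. Adjacent sections given secondary alone, at the same settings, will probably show much the same outlines. To map LMO7, I would use a directly labelled primary, or a validated primary from another species with a secondary cross-adsorbed against rabbit IgG, alongside a matching nonimmune control.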